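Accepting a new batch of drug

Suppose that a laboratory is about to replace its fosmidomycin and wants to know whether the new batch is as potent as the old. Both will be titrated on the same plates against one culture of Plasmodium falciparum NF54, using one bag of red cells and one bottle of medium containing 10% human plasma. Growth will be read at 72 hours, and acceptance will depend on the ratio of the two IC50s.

The medium deserves attention whenever fosmidomycin results from different lipid sources are compared. The parasite's prenol kinase lets it salvage plasma lipid and partly escape the drug, so that an NF54 IC50 in 10% whole plasma is about three times that in delipidated plasma. A change of supplement can therefore be mistaken for a change in the drug.

In this design, however, the two batches share their parasites, their red cells and their bottle of medium. Background salvage is equal in both arms, whatever feeds it, and cannot make one batch appear weaker. Preparing delipidated plasma would add nothing to the decision.

The ordinary procedure applies. Dissolve both batches to the same molar concentration, make matching serial dilutions, and include replicate wells and untreated controls. Express growth as a fraction of the control, fit each curve, and divide the new batch's IC50 by the old batch's. Record the medium and its lot with the result. Accept the new batch if the ratio falls within the laboratory's usual limits.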